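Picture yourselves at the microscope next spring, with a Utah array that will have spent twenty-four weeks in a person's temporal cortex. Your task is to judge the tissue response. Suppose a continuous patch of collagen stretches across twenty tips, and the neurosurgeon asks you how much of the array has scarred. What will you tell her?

Ask her for the photograph taken before insertion. Arrays from human cortex can emerge wearing the original pia, so collagen alone cannot answer her question. Leave the patch attached, follow its vessels with second-harmonic imaging, and lay your tracing over her picture. If the routes agree, you've found pia, perhaps with scar as well. Did those twenty tips simply never go in? Look at their recordings, where large spikes would argue otherwise. Then tell her which tissue contains pia, and call whatever remains collagen-rich tissue of undetermined origin.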